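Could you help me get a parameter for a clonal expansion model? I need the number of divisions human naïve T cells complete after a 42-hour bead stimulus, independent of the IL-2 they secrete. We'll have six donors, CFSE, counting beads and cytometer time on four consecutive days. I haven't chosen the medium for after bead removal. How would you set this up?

You need to exclude a signal that does two jobs, driving the process and maintaining the cells. Leave such a signal alone and it confounds the measurement. Abolish it and little may remain to measure.

In plain medium, your parameter would absorb each donor's IL-2 production. With blockade alone, cells would die before you had a dependable plateau, and your model would inherit that error.

So block IL-2 and supply it at once. Wash twice and replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab against CD25, and 31.6 U/mL IL-2. Empirically, this keeps naïve cells alive without extra divisions, despite exceeding what the antibodies neutralize. Confirm that against antibodies-only wells. Each day, divide the live count in generation i by 2^i, calculate mean division number using those weights, and give your model the maximum over time.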